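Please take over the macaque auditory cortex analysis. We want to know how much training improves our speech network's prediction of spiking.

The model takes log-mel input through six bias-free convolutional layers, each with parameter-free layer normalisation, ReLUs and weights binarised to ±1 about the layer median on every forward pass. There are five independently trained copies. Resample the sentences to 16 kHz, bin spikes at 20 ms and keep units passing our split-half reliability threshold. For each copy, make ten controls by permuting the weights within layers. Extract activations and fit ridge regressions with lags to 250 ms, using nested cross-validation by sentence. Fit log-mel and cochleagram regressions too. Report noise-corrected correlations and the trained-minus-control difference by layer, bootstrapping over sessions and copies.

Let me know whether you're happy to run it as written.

The comparison depends on whether a permuted network can stand in for an untrained one. In an ordinary network with continuous weights, shuffling preserves the learned scale and distribution of those weights, and often leaves trained biases and normalisation parameters intact. The control then inherits part of the training, so the difference can misstate what learning contributed.

Your architecture closes those routes. Binarising about the median makes every layer half positive and half negative, apart from ties or an odd weight count, whatever training did to the underlying values. Permuting therefore gives a random, balanced sign pattern, just as a standard independent initialisation would after binarisation. There are no biases or learned gains to carry over, and layer normalisation is computed from the current input, so there are no stored statistics to become mismatched. Freshly initialised controls would sample essentially the same population of networks.

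I also considered whether shuffled activations might vanish or explode with depth, handicapping the controls. Normalising at each layer keeps their scale in hand, and nested cross-validation lets each representation have its own ridge penalty. Random convolutional features may predict spiking quite well, but they have the same dimensions as the trained features, so that is the baseline you want. The log-mel and cochleagram fits will show how much either adds to simple acoustics.

Resampling removes sound above 8 kHz, which macaques hear well. If playback contained that energy, absolute prediction could suffer for units tuned to high frequencies, but trained and control networks share the restriction. Likewise, 20 ms bins limit the conclusion to slower response structure without making the comparison unfair. Splitting by sentence keeps neighbouring bins from leaking across folds, and the reliability threshold guards against unstable noise correction.

I am happy to run it as written. I am confident that the risk of learned information surviving in the controls is very small, so the difference by layer should fairly measure what training adds in this architecture.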